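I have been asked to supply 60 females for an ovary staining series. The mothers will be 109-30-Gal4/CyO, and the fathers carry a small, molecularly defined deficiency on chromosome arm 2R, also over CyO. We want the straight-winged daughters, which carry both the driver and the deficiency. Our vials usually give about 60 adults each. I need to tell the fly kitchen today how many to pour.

The deficiency is on 2R, and that matters because the gene this driver sits in is on 2L. The 109-30-Gal4 insertion is in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so I count it as a *sick* mutant chromosome. Had the fathers carried that allele, I would expect about zero straight-winged adults. A deficiency removing *sick* would also have needed a test before I ordered food.

A deletion confined to the other arm leaves *sick* intact. Every daughter I want gets a working copy from her father, so the ordinary calculation applies.

The cross makes four equally common zygotes. CyO/CyO dies, driver/CyO and deficiency/CyO are curly, and driver/deficiency is straight-winged. My class is therefore f = 1/3 of the adults, and half of those are female.

For N females at A adults per vial, I need 2N/(Af) vials on average. That comes to (2 × 60)/(60 × 1/3) = 6. I will set up eight to cover a poor vial or two.

1. I will collect 109-30-Gal4/CyO virgins and put about five in each vial with three deficiency males at 25 °C.
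2. On the same day, I will cross more driver virgins to males of the deficiency's background strain. Their straight-winged daughters will be my controls, so both groups carry the same insertion in *sick*. Half of that cross is straight-winged, which calls for four vials, plus one spare.
3. I will clear the parents after about four days to keep the generations apart.
4. From about day ten, I will collect straight-winged females daily and record the wing counts as usual.
5. I will give both groups fresh yeast and dissect them at the same age.

I am asking the kitchen for thirteen vials for the crosses, along with our usual holding vials.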